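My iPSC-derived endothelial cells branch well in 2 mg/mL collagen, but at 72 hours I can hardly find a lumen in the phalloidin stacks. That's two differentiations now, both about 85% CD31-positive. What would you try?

My first bet is that the medium supports branching but not lumen opening. Compare your current medium with and without 50 ng/mL PMA, keeping VEGF and FGF-2 at 40 ng/mL each and ascorbate at 50 µg/mL. Seed about 2 million cells/mL and fix on days 3 and 5. If PMA would confound your experiment, try SCF, IL-3 and SDF-1α at 200 ng/mL each in the gel.

First, though, reslice your stacks orthogonally and inspect live cultures, since narrow lumens can collapse during fixation.

Include HUVECs as a control. If only they open, enrich your cells for CD31 or CD144, as the other 15% may be forming solid branches. If neither opens, check collagen pH and try 2.5 to 3 mg/mL. My fallback would be 2.5 mg/mL fibrin with fibroblasts for a week.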